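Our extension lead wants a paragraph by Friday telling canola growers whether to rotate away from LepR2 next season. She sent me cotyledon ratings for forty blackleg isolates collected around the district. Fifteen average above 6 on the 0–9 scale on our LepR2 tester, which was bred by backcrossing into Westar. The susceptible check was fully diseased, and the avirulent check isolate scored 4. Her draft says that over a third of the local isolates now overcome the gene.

The advice depends on those fifteen being virulent, and this sheet cannot establish that. Lesions reflect the plant's background as well as its resistance gene. In Westar-derived material, LepR2 can act so weakly that avirulent isolates look fully susceptible. Other avirulent isolates are still held back on the same line, so the check's score of 4 does not clear the tester.

Here is what I need before quoting a frequency.

1. Most importantly, I must test the fifteen against LepR2 in a strongly expressing background. I will request a homozygous Topas introgression line with that gene alone and verify the seed, since a name on a packet does not guarantee its genes.
2. Each isolate also goes onto Topas itself. Any that fails to exceed about 8 by day 14 gets repeated, because poor inoculum can pass for resistance.
3. I will calibrate with several known avirulent isolates, expecting roughly 2–5, and a virulent one, expecting above 8. These set my LepR2 cutoffs.
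4. I will rate about 32 lesions across eight seedlings per combination on days 10 and 14. Early containment that later collapses, or mixed resistant and susceptible lesions, would suggest weak expression. Simply reading our old tester earlier will not do, as misleading scores can already exceed 6.
5. I will count an isolate as virulent when disease on the validated line approaches that on Topas. Clear resistance there, with Topas fully diseased, means avirulence.

I cannot just subtract a few points from the existing ratings. The effect varies by isolate, and the evidence for its size is limited to few isolates and one laboratory. Sowing our old tester alongside will show how much it matters here.

For Friday, I will write: "Fifteen isolates remain undetermined pending retesting. Current results neither demonstrate breakdown of LepR2 nor rule it out, and they do not justify dropping it. Seedling tests alone do not establish field performance."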